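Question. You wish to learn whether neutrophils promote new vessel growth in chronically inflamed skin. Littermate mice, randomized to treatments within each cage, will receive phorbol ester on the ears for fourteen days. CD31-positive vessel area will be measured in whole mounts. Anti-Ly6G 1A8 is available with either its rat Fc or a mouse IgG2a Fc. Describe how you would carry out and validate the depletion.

Model answer. Cage differences often confound inflammation experiments, but randomizing within cages deals with them.

The harder issue is that function is being inferred from absence. This works only if the remaining cells keep their numbers, since an enlarged population can supply what the missing one used to provide. Monocytes can make angiogenic factors, so an excess might preserve vessel growth, making neutrophils seem irrelevant, or increase it, making them seem inhibitory.

Murinized 1A8 can deplete fully and yet elevate monocytes in blood and inflamed skin, through no established mechanism. Validation must therefore detect gains too.

I would give 200 μg doses, with an inflamed isotype group, and bleed at baseline, 24 hours after each dose and before redosing. Gating without Ly6G, I would count neutrophils and monocytes per microliter, and finally per ear. Should monocytes rise, I would repeat with rat 1A8 and its own isotype. Because it depletes less efficiently and may not always spare monocytes, I would verify both counts again before interpreting vessel area.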